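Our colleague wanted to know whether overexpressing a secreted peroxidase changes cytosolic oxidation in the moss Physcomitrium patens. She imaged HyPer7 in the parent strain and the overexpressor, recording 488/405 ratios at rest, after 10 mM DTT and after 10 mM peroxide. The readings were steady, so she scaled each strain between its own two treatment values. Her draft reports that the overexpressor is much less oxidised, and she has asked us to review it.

The conclusion depends on DTT having reduced the sensor in both strains, which a steady reading does not establish. In peroxidase-overexpressing plant tissue, DTT can oxidise HyPer7. That inflates the minimum and makes the strain appear less oxidised. The evidence comes from transiently expressing Nicotiana benthamiana leaves, so she must test whether moss does the same.

She should first compare DTT with mock treatment in each strain at three minutes, rejecting DTT wherever the ratio fails to fall. She should also express cytosolic ascorbate peroxidase, without DTT, and verify that it lowers the ratio against an enzyme-free control. Whichever single treatment reproducibly goes lowest supplies Rmin. Rmax should come from saturating peroxide in moss without added ascorbate peroxidase.

She can then recalculate 100 × (R − Rmin)/(Rmax − Rmin). If the overexpressor has no valid minimum, she should apply the parent's endpoints to both strains and label the scale wild-type-referenced, provided their maxima are similar. Otherwise, she should report ratios relative to the parent's mock. A difference absent from the raw ratios points to the calibration.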